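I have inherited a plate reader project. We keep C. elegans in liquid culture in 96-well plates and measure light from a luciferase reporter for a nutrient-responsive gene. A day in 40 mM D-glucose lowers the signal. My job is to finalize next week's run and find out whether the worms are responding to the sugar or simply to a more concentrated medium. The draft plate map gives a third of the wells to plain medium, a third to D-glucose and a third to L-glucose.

What would I conclude if both sugars dimmed the wells? I would be tempted to say osmolarity, but I couldn't justify it. The mirror form escapes metabolism while keeping the same chemical reactivity, so it might act on the worms as glucose. That is as true in a well as on agar.

I'll redraw the map in quarters and add 40 mM sorbitol, which supplies solute without being a reducing sugar. Every well gets the same added volume, with water for the baseline.

From the means of independent runs, I'll estimate three differences with confidence intervals. Assuming additivity, sorbitol minus baseline is the osmotic part, L-glucose minus sorbitol is the nonosmotic part the glucoses share, and D-glucose minus L-glucose is the D-specific part.

If all three solutes dim the signal alike, osmolarity is likely. If sorbitol stays at baseline and each glucose falls clearly below it, I'll favor a glucose effect that needs no metabolism. L-glucose is active for only some readouts, so I have to test ours. I'll also repeat all four groups with killed food, since live bacteria can consume D-glucose and sorbitol.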